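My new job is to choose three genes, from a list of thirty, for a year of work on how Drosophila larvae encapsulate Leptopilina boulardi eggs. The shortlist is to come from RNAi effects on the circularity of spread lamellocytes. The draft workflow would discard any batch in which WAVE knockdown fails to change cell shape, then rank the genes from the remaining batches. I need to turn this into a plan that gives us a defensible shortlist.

First I must base batch acceptance on frl RNAi. Knockdown of frl, like that of Rac2 or Cdc42, turns lamellocytes stellate and reduces their circularity. WAVE and Arp2/3 knockdowns deform plasmatocytes, but lamellocytes go on looking normal, even with WAVE depleted. The draft rule would throw out good batches and leave me little to rank.

Next I need dependable knockdown, so I will use Tep4-Gal4. Its progenitor label is no reason to avoid it, because it is active in lamellocytes and its RNAi largely removes proteins such as Frl from them.

Each gene gets at least two RNAi lines and three biological replicates. Every batch gets luciferase and frl RNAi. After an hour of spreading on concanavalin A, I will calculate 4π × area/perimeter² for Atilla-positive cells.

Whether these knockdowns affect encapsulation is unsettled, so that is the question for the follow-up year. I will accept batches where frl lowers circularity relative to luciferase, and nominate the three genes with the largest shape changes that agree between independent lines.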